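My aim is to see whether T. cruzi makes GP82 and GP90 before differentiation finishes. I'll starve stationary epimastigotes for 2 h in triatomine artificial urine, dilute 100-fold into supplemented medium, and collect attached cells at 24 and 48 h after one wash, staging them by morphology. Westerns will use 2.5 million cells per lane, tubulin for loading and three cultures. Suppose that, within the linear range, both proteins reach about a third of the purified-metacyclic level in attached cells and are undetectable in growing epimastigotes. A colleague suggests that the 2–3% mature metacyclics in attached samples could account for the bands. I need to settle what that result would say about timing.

A western blot reports the average amount of a protein across all the cells loaded. With equal cell numbers and signals in the linear range, each subpopulation contributes its share of the cells multiplied by its protein content per cell. During metacyclogenesis in this medium, differentiating parasites attach to the flask and are released as they mature, so the washed, attached fraction consists mainly of epimastigote-like and intermediate forms. The purified metacyclic lane shows how much signal any mature cells among them can supply.

At 2–3%, a lane of 2.5 million attached cells contains 50,000–75,000 mature metacyclics. These should give 2–3% of the purified-metacyclic signal, whereas the observed level is about 33%, roughly 11 to 17 times higher. To explain the bands, mature cells would have to make up a third of the sample, or each carry over ten times as much of both proteins as a purified metacyclic. Neither is plausible. Even if morphological staging missed half of them, they would supply only 4–6% of the reference signal. Modest differences in loading or in tubulin content between stages could not close that gap either.

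The colleague's explanation therefore accounts for less than a tenth of the signal. Subtracting it leaves about 30% of the metacyclic level, attributable to cells that have not yet reached mature morphology. Because growing epimastigotes have no detectable protein, this accumulation occurs after they leave active growth. The population average does not distinguish moderate expression in most attached cells from high expression in a subset, but the timing conclusion holds in either case.

If the three cultures agree, the result shows that GP82 and GP90 are made before differentiation is morphologically complete, and are already present in attached, differentiating cells by the first sampling time at which the bands appear.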